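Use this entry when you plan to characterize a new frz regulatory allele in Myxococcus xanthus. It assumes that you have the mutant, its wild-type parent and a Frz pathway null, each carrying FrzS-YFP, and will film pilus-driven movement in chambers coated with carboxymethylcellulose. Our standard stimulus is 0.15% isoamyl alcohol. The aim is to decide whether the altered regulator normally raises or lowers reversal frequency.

1. Prepare every strain at 0, 0.04, 0.075 and 0.15% alcohol. This matters most, because the standard dose alone can make an inhibitor look essential for activation. Cells with a disabled FrzE receiver domain reverse more than wild type at low doses but stop above roughly 0.075%. A new allele may or may not behave similarly.

2. Check that cells move in each chamber, because immobility also gives low counts.

3. Take a frame every 15 seconds for at least 10 minutes per cell, and score only direction changes with a FrzS-YFP pole switch. This excludes stick-slip motion, though it could miss very fast or incomplete switches.

4. Plot the three curves together, so that the null marks the floor and any crossing is visible.

5. Assign the role from the shape, since one low rate is ambiguous. A mutant that exceeds wild type without ever dropping below it lacks an inhibitor over that range. One that remains lower probably lacks a positive component, but if basal signaling is high, reduce it and retest. For one that starts high and collapses, record every dose and do not enter "required activator."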